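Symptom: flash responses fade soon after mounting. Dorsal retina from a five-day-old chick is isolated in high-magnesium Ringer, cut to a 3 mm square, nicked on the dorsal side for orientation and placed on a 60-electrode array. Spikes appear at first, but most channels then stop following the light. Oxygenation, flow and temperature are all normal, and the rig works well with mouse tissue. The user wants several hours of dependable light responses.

Recordings like this often arise when a small injury sets off spreading depression. In bird retina, this wave of depolarisation advances a few millimetres each minute, so one bad spot can quiet the entire array. Corners are a common starting point, even with magnesium raised, and the nick adds another injury. Mouse retina usually tolerates both, which explains why the rig seems fine otherwise.

**Fix:** Change the outline. While flattening the next retina on filter paper, note where it creases. Cut only from a region that stayed flat throughout, aiming for 2–3 mm across and settling for less if a crease is in the way. Curve off all the corners before moving it. Make no nicks or relief slits, and draw the orientation on paper. Keep the high magnesium during dissection, carry the tissue on a spoon, and smoothly pare away anything the forceps held.

**Confirm:** This shape advice is bench experience without a controlled comparison, so test with repeated flashes. If a milky front appears, inspect its starting point for a corner, crease or grip mark.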